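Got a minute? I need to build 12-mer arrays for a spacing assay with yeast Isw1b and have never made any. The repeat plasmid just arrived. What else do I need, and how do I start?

First check what the repeat is. A 601 array assembles already evenly spaced and resists repositioning, so it can hide spacing activity. For a classic spacing assay, I'd assemble a nonpositioning plasmid alongside it, at about half to two-thirds saturation. Isw1b also spaces weakly, so include Isw1a or Chd1 as a positive control.

You'll need histone octamer, a recombination-deficient strain such as Stbl3, restriction enzymes, mini dialysis cups and MNase. Grow the plasmid at 30°C and check insert length in several clones, because repeats delete easily. Excise the array, cut the backbone into small pieces, and separate them by PEG precipitation or gel purification.

Mix DNA at about 100 ng/µL with octamer in 2 M NaCl, 10 mM Tris pH 7.5, 1 mM EDTA and 1 mM DTT. Try 0.6, 0.8, 1.0 and 1.2 octamers per repeat in 50 µL reactions. Dialyze gradually to 250 mM salt overnight at 4°C, then to 50 mM. Check loading by cutting the linkers, if they have restriction sites, and running a 5% native gel. Saturated arrays give about 5% free repeat DNA or less. Store them at 4°C.

Start with 10 nM array, 10 to 50 nM Isw1b, 1 mM ATP and 3 mM magnesium for an hour at 30°C. Add calcium, digest with several MNase doses, deproteinize, and compare ladders with and without ATP on 1.3% agarose.

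Standard Xenopus octamer is a reasonable start, but its sequences differ from yeast's, enough to slow yeast INO80 considerably. Isw1b may not share that preference, so if it seems sluggish, compare yeast octamer on the same DNA before blaming the enzyme.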